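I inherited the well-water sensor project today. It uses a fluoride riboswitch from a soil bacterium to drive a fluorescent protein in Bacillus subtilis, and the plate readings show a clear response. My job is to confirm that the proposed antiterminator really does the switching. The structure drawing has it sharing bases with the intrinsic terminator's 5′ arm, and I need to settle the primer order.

I could wrongly reject the model by flipping the whole overlap and seeing bright cells. Four flips near the loop can already spoil termination, with pairing, GC content, and U-tract untouched. That number comes from just one terminator, so I need my own.

I'll order one flip, two, three, and upward from each end. Each mutant, plus wild type, gets a twin missing the aptamer and upstream antiterminator strand. An unusually bright twin means I damaged the terminator. I'll trust the smallest mutants that stay dark with and without fluoride while their twins terminate normally.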